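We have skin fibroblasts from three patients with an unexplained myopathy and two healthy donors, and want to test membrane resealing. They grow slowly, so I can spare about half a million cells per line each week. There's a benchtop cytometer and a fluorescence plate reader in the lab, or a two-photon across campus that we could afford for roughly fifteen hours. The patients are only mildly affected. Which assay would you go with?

I'd use the two-photon for laser wounding with FM1-43. Mildly affected patients may simply reseal more slowly, which a time course can reveal and an endpoint assay can miss. It also needs very few cells.

Seed about 50,000 cells per glass-bottom dish two days ahead, matching passage and confluence. Image at 37°C in HEPES-buffered saline with 2 mM calcium and about 2.5 µM dye. Take five baseline frames, wound a 1 to 2 µm spot at the cell edge, and image every two to five seconds for three minutes. Start around 800 to 900 nm and adjust the power until healthy cells plateau within a minute or two, but keep filling in calcium-free buffer with EGTA. Then lock the settings.

Spend three hours on setup and the rest on three four-hour sessions, each including all five lines, blinded and in shuffled order. That should give about 20 to 25 cells per line overall, plus a few calcium-free controls. Compare the late slope and area under the background-subtracted curve, averaging per line per session. Report each patient separately, since they may have different diseases, and add a third healthy donor if you can, because two barely define normal.

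If laser wounding isn't reproducible after the setup session, switch to scrape injury on the cytometer. Scrape about 100,000 cells per condition in fluorescent dextran, with and without calcium, allow five to ten minutes at 37°C, then wash and add PI. Dextran-positive, PI-negative cells have resealed. This is also a cheap independent confirmation of any laser result. Alternatively, try a streptolysin O dose series with and without calcium, chilling after one to two minutes of repair before adding PI. Gate just above each line's no-toxin peak, since partly resealed cells may be only slightly brighter. This doesn't reveal mild defects in every system, so check for a reproducible shift in overlaid patient and donor histograms. I'd skip the plate reader unless you find a large defect and want to screen treatments, since differences in cell number can swamp a small effect.

Bear in mind that normal resealing in fibroblasts won't exclude a defect in muscle, as they express little dysferlin. If they look normal, MyoD conversion to myotubes is the next step, so freeze early-passage vials now.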